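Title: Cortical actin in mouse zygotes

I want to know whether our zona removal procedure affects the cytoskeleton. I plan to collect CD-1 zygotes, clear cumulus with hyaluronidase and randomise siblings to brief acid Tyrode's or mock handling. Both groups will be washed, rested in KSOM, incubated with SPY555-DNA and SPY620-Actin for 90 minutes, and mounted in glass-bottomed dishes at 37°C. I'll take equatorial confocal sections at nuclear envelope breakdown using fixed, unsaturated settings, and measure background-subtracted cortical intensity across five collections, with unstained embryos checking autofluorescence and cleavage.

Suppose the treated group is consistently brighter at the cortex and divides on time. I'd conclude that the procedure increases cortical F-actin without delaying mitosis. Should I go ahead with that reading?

Cortical brightness in this experiment depends on how much F-actin is present, how much probe reaches it and how efficiently the light is collected. Several alternative explanations are already covered. Hyaluronidase and handling are shared between randomised siblings, imaging at nuclear envelope breakdown matches the cell cycle stage, and unstained embryos address autofluorescence. Zona-free zygotes may sit closer to the glass or flatten slightly, but equatorial sections should limit that effect unless their shape visibly changes.

SPY620-Actin is based on a filament-stabilising ligand, so it could itself alter the cortex. Timely cleavage relative to unstained embryos argues against gross toxicity, although it does not show that both groups received the same intracellular dose.

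That dose is the weak point. The probe must enter a living cell, and its signal after 90 minutes can depend on uptake and efflux as well as on binding sites. The treatment removes a coat around the embryo and exposes the membrane to acid. The zona is porous to small molecules, so it is unlikely to be an absolute barrier, but altered probe delivery, membrane permeability or efflux could still increase loading. Treated embryos would then be brighter in all five collections and divide normally with no additional actin. Normalising to SPY555-DNA would not settle this, because that dye has its own uptake behaviour.

I would hold back the F-actin conclusion and add one check. Fix probe-free siblings from both groups at the same stage, permeabilise them and compare cortical staining with saturating phalloidin, which bypasses live uptake. If the increase persists, your reading becomes well supported. If it disappears, differential loading is the likelier explanation. I am confident that the present design cannot separate these possibilities, though unsure which is true. The absence of an obvious division delay can be reported as it stands.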